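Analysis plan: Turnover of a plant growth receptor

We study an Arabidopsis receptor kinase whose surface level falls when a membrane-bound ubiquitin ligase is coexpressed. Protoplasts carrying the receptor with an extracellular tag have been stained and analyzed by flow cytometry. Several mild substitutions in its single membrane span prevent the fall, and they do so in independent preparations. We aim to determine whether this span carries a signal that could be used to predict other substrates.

The primary analysis will concern a receptor whose whole hydrophobic span is replaced by polyvaline of matching length. The point mutants cannot settle our question, however reproducible they are, because a new side chain can hinder turnover even where the original contributed nothing specific.

The construct will retain the boundary anchors, both juxtamembrane regions and all cytoplasmic lysines. We will interpret it only if it assembles and reaches the surface comparably to wild type.

Susceptibility will be calculated as 1 − (log P − log B)/(log M − log B), using geometric mean staining with ligase (P), without ligase (M) and in receptor-negative protoplasts (B). Wild type and a resistant tail truncation will provide the benchmarks.

If susceptibility is retained, we will call the replaced side chains dispensable, regard the mutants as probable interference and scan the residues flanking the membrane. Native valines will need a separate check with polyleucine. If susceptibility is lost, especially while another ligase remains effective, we will report support for a sequence requirement and add candidate residues back. No search for substrates with similar spans will begin before this decision.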